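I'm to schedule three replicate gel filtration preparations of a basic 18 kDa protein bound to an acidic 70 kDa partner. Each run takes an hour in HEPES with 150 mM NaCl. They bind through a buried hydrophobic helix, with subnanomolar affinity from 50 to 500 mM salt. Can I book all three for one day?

A reversible complex has to last through a separation, and weak contacts can be lost on the way, shrinking every replicate alike. The opposite charges catch my eye. When those supply the grip, salt screens them, and a complex may need as little as 5 mM NaCl to get through a column.

But that requires a contact that salt weakens. Mine is hydrophobic and stays tight well above my running concentration, so the net charges are incidental.

I'll book the single day and keep 150 mM NaCl. I'll prepare three independent mixtures, run them consecutively, and pool each complex peak after the usual SDS-PAGE of its fractions.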